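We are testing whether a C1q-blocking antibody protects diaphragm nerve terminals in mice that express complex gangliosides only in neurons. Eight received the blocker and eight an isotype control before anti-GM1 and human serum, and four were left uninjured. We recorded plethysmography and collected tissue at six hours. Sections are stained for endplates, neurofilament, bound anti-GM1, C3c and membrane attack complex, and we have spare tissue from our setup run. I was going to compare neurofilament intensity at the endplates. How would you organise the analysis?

Make your primary outcome the percentage of terminals with normal, continuous branching, and count fragmented terminals as injured. Six hours into this injury, neurofilament can be in pieces while still staining strongly over the endplate. Intensity could therefore be alike in your two groups even if the blocker works well.

Begin with the spare tissue. Put injured and uninjured sections side by side and see whether the stain breaks up or disappears. If it disappears, your intensity plan is adequate. Otherwise, choose example images and write down the scoring rules before opening the treatment groups. The evidence for this scoring is slim, so this check matters, and it needs repeating for any new antibody, strain, dose or interval.

Next, ask someone to code the files. With only bungarotoxin displayed, mark at least 100 endplates in each mouse. Then turn on neurofilament and assign each by eye to one class:

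- A normal terminal has well-defined, connected branches.
- A fragmented terminal has separate pieces or dots, regardless of their brightness or area.
- An absent terminal shows only background.

Step through the optical slices at each suspected break. A projection can bridge a true gap, and the section edge can cut a healthy branch. Let the uninjured mice set your tolerance for irregularity.

For every mouse, compute 100 × normal / (normal + fragmented + absent), and compare the eight blocker values with the eight isotype values. Show all three classes separately, and present intensity and coverage as supporting data.

Before interpreting the difference, make sure that uninjured terminals are overwhelmingly normal, that another blinded reader reproduces the calls, and that anti-GM1 binding is comparable in the two injured groups. Protection should go with less C3c and membrane attack complex and better tidal volume. Describe the finding as early cytoskeletal protection, because this time point cannot establish lasting denervation.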